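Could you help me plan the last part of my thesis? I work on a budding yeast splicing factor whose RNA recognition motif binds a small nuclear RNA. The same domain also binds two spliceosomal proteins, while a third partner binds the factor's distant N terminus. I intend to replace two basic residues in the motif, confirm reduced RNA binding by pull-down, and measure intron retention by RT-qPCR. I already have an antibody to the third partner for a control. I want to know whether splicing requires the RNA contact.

Put your first effort into the two proteins that bind the motif. A substitution intended to remove RNA binding can remove a protein partner as well. In the isolated C-terminal domain of HIV-1 integrase, for example, K264A/K266A weakens binding to TAR RNA and to the host protein INI1 about equally. Your factor may behave differently, so measure it.

The third partner cannot stand in for the other two. Integrase W235E binds LEDGF well despite losing nearly all INI1 binding, and your proposed control could pass just as misleadingly.

1. Set up a pull-down for each of the motif's two protein partners. Titrate wild type and choose an input below saturation, where weaker binding will show.

2. Compare equal amounts of full-length mutant and wild type in triplicate. Include a substitution known to preserve binding and one known to abolish it, if you have them. W235F and W235E fill those roles for integrase. Include empty beads too.

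3. Measure RNA binding in parallel, in matching buffer at moderate salt. High salt can weaken one interaction more than another. If you use a partner fragment, first verify that it binds wild type well.

4. If RNA binding falls while both proteins bind near wild type and the negative controls fail, check by immunoprecipitation and immunoblot that both remain associated with the mutant in yeast.

5. If either protein is lost, try the single substitutions and nearby surface positions. Set a deadline, as there is no guarantee that the activities can be separated.

6. Measure intron retention in strains expressing comparable amounts of the factor.

If an allele loses RNA, keeps its partners and impairs splicing, build your case for the RNA contact on it. If all your defective alleles also lose a partner, and you have no independent evidence, write the chapter around the finding that splicing needs this surface.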